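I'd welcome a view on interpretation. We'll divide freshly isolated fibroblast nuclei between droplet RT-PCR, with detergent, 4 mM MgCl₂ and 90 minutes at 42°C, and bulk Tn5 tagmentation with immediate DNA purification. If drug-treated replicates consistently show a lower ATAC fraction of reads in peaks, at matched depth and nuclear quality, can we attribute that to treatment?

Your long incubation caught my eye, because unstabilised samples can acquire new products during handling. A drug metabolite, for instance, can go missing during extended plasma preparation, probably by decaying into another.

But the reactants must actually be there. When already tagmented nuclei enter such droplets, 4 mM magnesium improves RNA recovery while eroding the peak fraction, apparently through carried-over Tn5 and adapters, which calls for decoy DNA and a blocking oligonucleotide.

You divide the nuclei first, so your droplets contain no Tn5 and contribute no ATAC reads. Run both protocols unchanged, and report a reproducible difference as an effect of treatment on the ATAC profile.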